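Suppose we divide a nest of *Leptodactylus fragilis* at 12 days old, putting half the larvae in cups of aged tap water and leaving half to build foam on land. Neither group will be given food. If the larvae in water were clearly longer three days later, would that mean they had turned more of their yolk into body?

Added size can come from yolk, absorbed water or anything eaten, and length cannot separate these. Within two days in apparently clean water, such larvae have no visible yolk and guts full of brown material, while their smaller siblings on land remain packed with yolk. They probably swallow something, so the eaten share cannot be assumed to be zero, though it may add nothing. Faster yolk use probably contributes. Photograph both groups from below, scoring yolk and other gut contents separately. If unexplained contents appear, report larger size in water and name both yolk use and incidental feeding as possible contributors.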